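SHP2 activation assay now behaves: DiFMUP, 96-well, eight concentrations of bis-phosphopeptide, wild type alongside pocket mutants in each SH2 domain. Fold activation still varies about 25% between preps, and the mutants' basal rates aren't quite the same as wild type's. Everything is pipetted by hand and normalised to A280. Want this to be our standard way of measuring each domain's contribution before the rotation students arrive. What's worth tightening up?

I'd stop using fold activation as the main readout. Basal SHP2 activity is so low that a trace of clipped or open enzyme shifts the ratio, and A280 can't detect that.

1. Report basal rate, maximal rate and EC50 separately. If your existing preps differ mainly in basal rate, suspect clipping. If both rates scale together, suspect active concentration, which cancels out of the ratio.
2. Finish every prep with size exclusion, check a heavily loaded gel and freeze single-use aliquots.
3. Compare three independent preps per variant, with thermal shifts. A consistent basal difference may be real, particularly for N-SH2 mutants, since that domain blocks the active site.
4. Confirm that each mutation abolishes binding in the isolated domain, and add the double mutant to define the floor. If a basal difference persists, the mutation may also disturb the surface contacting the catalytic domain, despite normal folding. Compare peptide-free ¹H-¹⁵N HSQC spectra of the wild-type and mutant SH2 in identical buffer, and try another substitution if shifts reach that surface.
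5. Expand to twelve threefold peptide dilutions plus a zero, as the mutants may plateau much later.
6. Fix the conditions, for example 0.5 nM enzyme, 100 to 200 µM DiFMUP, fresh DTT, 0.01% Tween-20 and a 30 minute preincubation. Start with a multichannel and fit initial slopes.
7. Put a reference wild-type lot, the isolated catalytic domain, enzyme-free blanks and DiFMU standards on every plate.

Have each student reproduce the reference EC50 within twofold before touching mutants.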